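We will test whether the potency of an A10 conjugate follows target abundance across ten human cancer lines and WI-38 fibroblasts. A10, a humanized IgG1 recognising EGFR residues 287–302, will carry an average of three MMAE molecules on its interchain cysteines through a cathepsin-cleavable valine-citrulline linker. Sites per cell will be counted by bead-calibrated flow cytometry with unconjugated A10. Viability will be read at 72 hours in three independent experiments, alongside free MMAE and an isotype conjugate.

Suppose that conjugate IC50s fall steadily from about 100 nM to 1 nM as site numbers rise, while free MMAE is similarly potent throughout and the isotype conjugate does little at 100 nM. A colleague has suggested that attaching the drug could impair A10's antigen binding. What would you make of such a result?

I'll follow the MMAE from the vial to the viability reading. It starts on interchain cysteines, at the hinge and the heavy–light chain junctions, well away from the antigen-binding loops. An average of three drugs is a modest load, and such conjugates usually retain their affinity. Some loss is possible, but to undermine this result it would have to be severe enough that killing no longer depended on binding. An isotype conjugate that does little at 100 nM, against an IC50 of 1 nM in the richest lines, argues strongly against that. A moderate affinity loss would tend to shift IC50s upwards across the panel without creating their ordering.

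In the medium, some drug could be released early or enter cells through nonspecific uptake. The isotype conjugate shares those routes, so they contribute little, though they may matter slightly at the 100 nM end.

Next the conjugate must find its epitope. Residues 287–302 are largely hidden in normally folded EGFR, so much of the receptor may go unbound. That could distort a comparison with total EGFR, but counting with A10 itself measures the accessible sites. Bound conjugate is then either recycled or delivered to lysosomes, where cleavage releases MMAE to bind tubulin or leave the cell. Lines will differ in these steps, but similar sensitivity to free MMAE makes efflux or tubulin sensitivity a poor explanation for a hundredfold range. Trafficking differences would more likely add scatter than produce a steady trend.

I would read the result as target-dependent killing whose potency follows the abundance of A10-accessible EGFR, with more sites delivering more drug. Impaired binding does not explain the pattern or change that conclusion. A side-by-side binding curve for A10 and its conjugate would quantify any small affinity loss, but the interpretation does not depend on it.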